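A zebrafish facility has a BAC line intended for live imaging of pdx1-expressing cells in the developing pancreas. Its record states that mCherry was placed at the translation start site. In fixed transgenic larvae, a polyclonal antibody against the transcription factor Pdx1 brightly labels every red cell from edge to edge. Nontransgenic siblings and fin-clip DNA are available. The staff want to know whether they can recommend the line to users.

**Question 1. Why is the complete overlap insufficient, and which observation matters most?**

Pdx1 should be concentrated in nuclei, yet the stain fills whole cells just as mCherry does. The construct may have kept some Pdx1 codons in frame, giving mCherry a tag that the antibody recognizes. Overlap would then be automatic, even in cells that never express the endogenous gene. Strong reporter staining could also draw attention away from faint, genuine Pdx1 cells that lack mCherry.

**Question 2. How can the staff determine whether the antibody sees the reporter?**

They should image carriers and siblings in single confocal planes, at ordinary and increased gain, to see whether cytoplasmic signal is peculiar to carriers. They should then amplify fin-clip DNA between the pdx1 5′ UTR and mCherry, sequence it, and compare the encoded residues with the immunogen. The written record cannot substitute for this.

If a fusion turns up, they should express it in cells without Pdx1 and stain those. Antibody signal that accompanies the fusion shows binding. Unfused mCherry controls for bleed-through, while omitting any anti-mCherry antibody checks for secondary cross-reactivity.

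**Question 3. If binding is confirmed, how can the line still be assessed?**

The staff must abandon the original overlap and use an independent marker, such as insulin. They stain siblings for Pdx1 and insulin, and stage-matched carriers for mCherry and insulin. Composition is the number of double positives divided by all Pdx1 or mCherry cells. Coverage is the same number divided by all insulin cells.

Composition need not be high, since Pdx1 also occurs outside beta cells. What matters is that both fractions agree between groups and move together across stages when native expression changes. That supports recommending the line at the population level. Confirming individual cells takes another readout, such as an in situ probe against pdx1 RNA absent from the reporter transcript.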